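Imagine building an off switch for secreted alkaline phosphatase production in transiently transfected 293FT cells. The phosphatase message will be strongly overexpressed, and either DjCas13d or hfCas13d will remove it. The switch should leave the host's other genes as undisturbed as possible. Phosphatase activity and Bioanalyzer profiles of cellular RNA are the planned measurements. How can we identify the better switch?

Once Cas13d binds its target, it can also cut bystander RNAs. Plentiful target activates more enzyme, so this switch invites collateral damage. Each assay, however, reveals damage only to the molecules it observes.

A Bioanalyzer chiefly observes rRNA. DjCas13d leaves that whole even as hundreds of genes shift, while hfCas13d shifts far fewer. Very different outcomes thus usually yield matching profiles. The profiles can also point to the wrong winner, though how far that extends beyond one guide is unknown.

It follows that we should watch an untargeted message. Express mCherry in every well, and pair each enzyme's phosphatase guide with a non-targeting guide. After 48 hours, divide targeting fluorescence by non-targeting fluorescence for the same enzyme. This cancels baseline differences and gives the fraction retained. With overexpressed targets, higher retention identifies the less disruptive enzyme. That link isn't established for native transcripts, which require RNA-seq from the outset.

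Finally, one message cannot vouch for all the others. If both switches work, take forward the one retaining more mCherry, and accept it only after triplicate RNA-seq against its own control.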